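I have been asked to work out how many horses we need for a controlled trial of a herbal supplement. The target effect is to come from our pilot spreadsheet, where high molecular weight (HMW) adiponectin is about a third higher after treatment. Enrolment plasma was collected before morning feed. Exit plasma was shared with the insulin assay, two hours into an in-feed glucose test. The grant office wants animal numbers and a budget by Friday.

I can't base the numbers on that gain yet. The glucose meal alone can push HMW adiponectin up by roughly 20–50%, and only the exit samples followed one. If the true benefit is smaller, I will recruit too few horses. I'll ask for the exit tubes drawn before dosing, confirm at least three hours without feed at both visits, and recalculate the change and its variance from resting plasma. If those tubes are gone, I'll explain that the pilot cannot separate supplement from sampling. The new trial must collect adiponectin before the glucose.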